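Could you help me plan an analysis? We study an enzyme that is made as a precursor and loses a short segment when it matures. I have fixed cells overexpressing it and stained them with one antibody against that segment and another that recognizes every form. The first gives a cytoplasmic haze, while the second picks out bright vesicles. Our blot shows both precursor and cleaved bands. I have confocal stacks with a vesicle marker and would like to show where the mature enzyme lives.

First find out whether those vesicles also appear in cells without the cleaved enzyme. A blot unfolds proteins and exposes their epitopes, but in fixed cells, folding or a binding partner can hide the segment in one compartment. Precursor there would look just like mature enzyme, and it could explain your entire pattern.

1. Run a reducing blot of parental or mock-transfected cells, and choose a line with precursor but no detectable cleaved band. This control matters most. Do not assume a protease inhibitor will supply it, because cleavage may continue.
2. Stain the control and your overexpressing cells with both antibodies and the marker, keeping preparation and imaging identical.
3. Sum each z-stack and outline each cell's cytoplasm, leaving out the nucleus. Score how punctate each stain is as 100 × standard deviation / mean pixel intensity. Also calculate each stain's Pearson correlation with the marker in three dimensions. Compare means from at least three independent cultures.
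4. Compare the gap between the antibodies across the lines. If the control retains it, the staining cannot identify mature enzyme. If it appears only where there is cleavage, your interpretation gains support.
5. Confirm any assignment by blotting isolated vesicles or staining with an antibody specific for the cleaved end.

If the control shows the mismatch, or you cannot find a control, write that the vesicles contain enzyme lacking an accessible precursor epitope. It could be cleaved enzyme, masked precursor, or both.

The evidence for this problem comes from one cell background, where masking was inferred, and a blot can miss a little cleaved protein. Check both antibodies in knockout cells, and verify that they recognize both the endogenous and introduced enzyme, particularly if these come from different species.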